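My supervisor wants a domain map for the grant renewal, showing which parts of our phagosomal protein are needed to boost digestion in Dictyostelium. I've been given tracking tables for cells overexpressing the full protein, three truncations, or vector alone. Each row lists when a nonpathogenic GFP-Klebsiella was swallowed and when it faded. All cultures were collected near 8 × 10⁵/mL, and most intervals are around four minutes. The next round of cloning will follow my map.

These intervals come from counting half-minute frames between engulfment and darkness, and sparsely grown amoebae need only six to ten frames without any help. Active and inactive constructs could therefore look alike, and I might discard the very domain that matters. The map needs new movies with a slower control.

I'll take vector cells at 0.7, 2, 3.5 and 5 × 10⁶/mL and settle on the first density where median survival reaches 15–20 minutes and they still move and eat well. Crowding's effect is only an empirical finding from one background, so I must see it in ours.

All five lines then get seeded to reach that density together, allowing for their doubling times. Otherwise a slow-growing truncation could seem active merely by being sparse. I'll plan eight independent runs of about 30 bacteria per line, and check that uptake is similar.

Each run's score will be 100 × vector area / construct area, from Kaplan–Meier curves over 0–75 minutes with unfinished tracks censored. Only if the full protein reliably tops 100 will I interpret the truncations, and then only for dense cultures.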